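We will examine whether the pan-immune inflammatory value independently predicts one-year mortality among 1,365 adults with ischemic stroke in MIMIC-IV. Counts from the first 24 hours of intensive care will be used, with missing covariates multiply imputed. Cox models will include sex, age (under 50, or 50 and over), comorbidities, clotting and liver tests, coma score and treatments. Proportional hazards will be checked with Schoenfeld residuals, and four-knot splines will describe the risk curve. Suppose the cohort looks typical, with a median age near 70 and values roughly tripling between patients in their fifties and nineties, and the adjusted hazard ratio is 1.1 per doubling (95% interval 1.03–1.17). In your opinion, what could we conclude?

The part I would examine first is how much age your model actually removes. With a median near 70, roughly nine in ten patients will fall into the older category, where a 52-year-old and a 92-year-old count as the same age. Both mortality and your marker rise across that range, so the marker can stand in for the missing years.

We can roughly size that effect. Tripling over forty years is 1.6 doublings, or 0.04 doublings per year. Suppose age has a standard deviation of about 12 years within the older group, and the marker has one of about 1.5 doublings. A patient with twice the marker value is then older on average by 0.04 × 144 / 2.25, or about 2.5 years. If the hazard of death after stroke rises by roughly 3–5% per year of age, that alone gives a hazard ratio of about 1.08–1.13 per doubling, beside your observed 1.10.

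Comorbidities and coma score will absorb some of the age effect, but probably only part. Even a leftover ratio of 1.04 would reduce your estimate to about 1.06, with an interval reaching 1. Schoenfeld residuals won't reveal this because they test whether effects change over time, and splines on the marker will simply trace the confounded curve.

You could conclude that higher values are associated with one-year mortality, but not that they predict it independently of age. Residual age confounding could plausibly explain much or all of this result. Refit with continuous age, preferably as a spline, and include it that way in the imputation too, remembering that MIMIC-IV groups ages above 89. I expect the hazard ratio to move towards 1, quite possibly with an interval that includes it. An association that survives that refit would support independence, and you could then test whether it usefully improves prediction.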